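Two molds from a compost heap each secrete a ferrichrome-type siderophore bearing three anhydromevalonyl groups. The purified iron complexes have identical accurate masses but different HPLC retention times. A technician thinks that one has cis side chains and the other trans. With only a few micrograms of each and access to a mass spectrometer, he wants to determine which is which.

1. What must precede fragmentation, and why?

He must remove the iron, using 8-hydroxyquinoline, because the complexes give similar MS/MS spectra whereas the protonated ligands differ.

2. How does he recognize each ligand?

Trans readily loses internal hydroxyornithine (130.074 Da) while holding on to its three acyl groups. Cis predominantly drops those groups in 112.052 Da steps.

3. Does any loss of 130 prove trans?

No. Cis can lose a little acyl plus water (130.063 Da), so intensity and accurate mass matter. Because the rule is lightly tested, doubtful cases need standards.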